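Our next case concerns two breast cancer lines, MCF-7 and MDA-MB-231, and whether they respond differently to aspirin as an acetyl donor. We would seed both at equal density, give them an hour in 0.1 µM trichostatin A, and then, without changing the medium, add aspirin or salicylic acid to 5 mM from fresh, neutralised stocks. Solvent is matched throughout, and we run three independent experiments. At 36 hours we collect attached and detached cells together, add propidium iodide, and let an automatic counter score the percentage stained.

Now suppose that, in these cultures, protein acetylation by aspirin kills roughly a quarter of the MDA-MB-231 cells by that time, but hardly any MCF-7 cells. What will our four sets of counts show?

A cell in this experiment meets trichostatin A first, and its histones begin accumulating acetyl groups within the hour. Because the medium is never changed, that exposure continues. Aspirin then acetylates proteins while hydrolysing over hours to salicylate, so an aspirin-treated cell increasingly experiences what its control neighbour has experienced from the start, plus the acetylation.

The first concern is that trichostatin A and salicylate could kill cells themselves. At these doses, slowed growth and some death are plausible, and the lines need not be equally sensitive. However, each line has its own salicylate control with the same inhibitor exposure. Background death would have to claim most of the cells to obscure the effect, or salicylate would have to be far more lethal when present from the outset than when released gradually. Neither is likely here. With an illustrative background of 10%, killing a quarter of the survivors gives about 33% stained.

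The second concern is whether a killed cell is still countable. An apoptotic cell excludes propidium iodide until its membrane fails, and may eventually fragment. Over 36 hours, however, many will have become permeable, and collecting the floating cells retains them. Some undercounting is likely, but not enough to erase the difference.

The counts should therefore show MDA-MB-231 with aspirin clearly highest, roughly 20 to 25 percentage points above its salicylate control, or a little less if some deaths are missed. MCF-7 should give similar, fairly low values with both compounds. The two salicylate baselines may differ, so the informative comparison is the aspirin excess within each line.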